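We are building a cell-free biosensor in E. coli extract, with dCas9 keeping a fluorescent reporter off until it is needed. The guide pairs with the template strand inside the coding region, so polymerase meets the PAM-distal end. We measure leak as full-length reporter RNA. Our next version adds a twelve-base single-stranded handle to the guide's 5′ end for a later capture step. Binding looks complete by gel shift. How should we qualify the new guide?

Test it under active transcription, and expect the handle to increase leak. A gel shift shows that dCas9 binds, but your leak also depends on whether it survives a collision. The advancing polymerase reanneals the DNA and drives the guide off from its 5′ end. A free handle there probably makes it easier for RNA and DNA to start separating, even at a fully occupied site.

Make four guides with the same spacer. Leave one unmodified, give one your handle, give one a six-base inverted repeat that pairs with the displaced DNA strand, and give the last six noncomplementary bases. Measure full-length RNA for each, relative to a nontargeting guide, in replicate reactions. Use one extract batch and one incubation time, because GreB in the extract can itself raise read-through.

With purified polymerase, a bridging repeat can cut read-through severalfold. Support for the tail penalty is slim, and neither effect is assured in extract. If your handle does raise leak, move it off the 5′ end and retest. Adopt the repeat if it beats both the unmodified guide and the six-base control.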